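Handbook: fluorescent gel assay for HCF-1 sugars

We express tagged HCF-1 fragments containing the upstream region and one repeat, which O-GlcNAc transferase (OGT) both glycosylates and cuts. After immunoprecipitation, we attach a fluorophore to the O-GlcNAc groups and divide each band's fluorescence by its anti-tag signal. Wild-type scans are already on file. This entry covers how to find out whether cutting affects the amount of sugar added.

The usual control replaces the cleavage-site glutamate, but even glutamine tightens OGT binding and lowers nearby glycosylation, probably by trapping the enzyme. A dimmer band would therefore mislead you.

1. Change repeat threonines 17, 19, 21 and 22 to alanine, keeping glutamate 10. This blocks cutting by disrupting docking, while the upstream region still recruits OGT.
2. Delete the repeat separately, because a missing site cannot trap anything.
3. Confirm that both stay uncut, then compare normalized fluorescence across replicates. If both match wild type, cutting has little effect.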